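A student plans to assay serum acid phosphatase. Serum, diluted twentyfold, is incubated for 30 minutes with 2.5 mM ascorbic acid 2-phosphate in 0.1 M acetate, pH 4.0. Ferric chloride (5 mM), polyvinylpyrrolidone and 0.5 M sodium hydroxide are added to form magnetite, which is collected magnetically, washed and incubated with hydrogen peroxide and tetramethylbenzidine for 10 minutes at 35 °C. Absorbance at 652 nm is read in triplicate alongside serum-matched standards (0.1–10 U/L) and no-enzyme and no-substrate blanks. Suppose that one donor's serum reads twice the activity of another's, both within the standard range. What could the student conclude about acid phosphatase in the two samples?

Acid phosphatase releases ascorbic acid from the substrate, and this reduces some of the Fe(III) to Fe(II). In alkali the two form magnetite, which catalyses the oxidation of tetramethylbenzidine by peroxide. More enzyme therefore gives more absorbance at 652 nm, and the standards convert that absorbance into activity.

Serum also contains alkaline phosphatase, which can cleave the same substrate, so could it explain the difference? Measured at its own optimum, near pH 10, it typically has roughly ten or more times the activity of serum acid phosphatase, so it would need to keep several percent of that activity here to compete. At pH 4.0 it is essentially inactive, and 0.1 M acetate easily holds that pH against twentyfold-diluted serum. Adding sodium hydroxide gives it no useful opportunity either, because excess strong alkali takes the mixture past its working range and precipitates the iron at once.

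The no-substrate blanks account for reducing substances already in the serum, the no-enzyme blanks account for spontaneous hydrolysis, and the serum-matched standards allow for the effects of serum on particle formation. Both readings lie within the calibrated range, so they can be compared directly.

The student can conclude that the first sample has about twice the total acid phosphatase activity of the second under these conditions, within the precision of the triplicates.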